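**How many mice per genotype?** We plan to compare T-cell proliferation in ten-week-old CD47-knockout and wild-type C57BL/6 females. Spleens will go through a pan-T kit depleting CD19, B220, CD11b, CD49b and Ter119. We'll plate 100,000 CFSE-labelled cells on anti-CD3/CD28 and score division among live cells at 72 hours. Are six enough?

**Best answer:** You are defining T cells as whatever remains. Any subtype that a method misses then inherits the wrong identity. In developing cortex, small tracer injections miss the earliest-born neurons, so classifying unlabelled cells by default can reverse the apparent birth order.

Your kit misses immature NK cells, which lack CD49b, CD11b and B220, and knockout spleens contain more of them. They also divide in these cultures, especially knockout ones, so you could credit their division to T cells. More mice won't remove that bias.

Run a pilot, staining both genotypes for viability, CD3, CD4, CD8 and NK1.1 before labelling and at harvest. Plate 100,000 divided by the CD3+ fraction, score division within NK1.1-negative CD4+ and CD8+ cells, and calculate your group size from the variation in those values.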